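A day in concentrated methylglyoxal, a sugar-derived chemical, shortens the repeating pattern in tendon collagen. When the tendon is pulled, percentage stretch is counted from this shorter start. It can far exceed the control's even though both patterns end up the same length.

In calcium imaging, Fura-2's brightness under one wavelength is divided by its brightness under another. Illumination can wear the two signals down unequally, so a response looks smaller or larger than it should. In each example, a change in the reference is mistaken for a property of the subject.

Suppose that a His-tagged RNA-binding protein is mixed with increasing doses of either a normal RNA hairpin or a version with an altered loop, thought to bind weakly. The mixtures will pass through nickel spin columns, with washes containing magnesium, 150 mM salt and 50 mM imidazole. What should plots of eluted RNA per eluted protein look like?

These plots also rest on a reference that undergoes the treatment, so their shape will reflect both quantities.

- **The reference** is eluted protein, matching the starting pattern and the second wavelength.
- **The possible disturbance** is RNA binding, matching the chemical and the light.
- **The quantity at risk** is the gap between hairpins, matching stretch and response size.

Expect the normal hairpin's curve to lie higher, but perhaps by too little. Protein partners can improve a tagged bait's retention on cobalt beads during imidazole washes. Whether RNA does so on nickel needs checking. If it does, the normal curve will be pressed down as the dose rises, and the loop will seem less important than it is.

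To avoid dividing out part of the binding difference, load equal protein on every binding column. Run protein alone, and each RNA dose without protein. Subtract that background and compare the RNAs dose for dose. Draw eluted protein on a separate graph, where dependence should appear as a rise with the normal hairpin. Use it for normalisation only if replicates stay level with protein alone.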